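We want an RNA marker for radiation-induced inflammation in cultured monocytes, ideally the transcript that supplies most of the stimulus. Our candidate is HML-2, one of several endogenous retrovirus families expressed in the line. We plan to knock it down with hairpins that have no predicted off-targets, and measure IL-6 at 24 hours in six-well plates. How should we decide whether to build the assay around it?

You would be identifying the main source of a signal by suppressing one candidate. That misleads when the suppression spreads to other sources, because their combined loss looks like the work of one. Embryologists meet this with Smad6, an inhibitor of BMP signalling that at higher doses also suppresses responses to Nodal, producing a larger patterning defect than BMP loss alone.

In your cells, a large fall in IL-6 could lead you to choose HML-2 even if other families supply most of the active RNA. On limited evidence, targeting it can lower distantly related families, possibly because interferon or NF-κB feedback sustains their transcription.

Before choosing, pick about five other families by expression or inducibility, whether or not they resemble HML-2. Measure them by RT-qPCR for each hairpin, in resting and irradiated cells. If any fall, IL-6 cannot single out your marker. Immunoprecipitate double-stranded RNA, quantify HML-2 and each affected family relative to input, and keep every enriched family as a candidate.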